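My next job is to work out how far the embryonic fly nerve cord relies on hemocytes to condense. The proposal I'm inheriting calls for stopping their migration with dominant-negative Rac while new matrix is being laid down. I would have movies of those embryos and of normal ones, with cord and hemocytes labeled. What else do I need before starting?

First I should ask where the hemocytes end up. They'll be in the head, alive and able to secrete, so I would be making an excess there along with the shortage at the cord. Trapping can nearly halt shortening, whereas removal only reduces it. With just the proposed movies, I'd count all of that as dependence.

So I need srp^AS embryos carrying my markers, and I need to see for myself that the head is as empty as the cord. About ten age-matched embryos from each of the three groups will let me compare cell location, shortening and damage to the gut and cord.

Could I just disable the trapped cells' collagen? Its assembly causes part of the extra defect, and Col4α1 G552D partly restores condensation. But that construct severely impairs condensation by itself, so it is only a diagnostic.

If trapping matches removal, either will serve. If removal is worse, I'll look for escaping cells, action at a distance or side effects of the mutation. If trapping is worse, I'll use removal. I'll start the srp^AS cross first.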